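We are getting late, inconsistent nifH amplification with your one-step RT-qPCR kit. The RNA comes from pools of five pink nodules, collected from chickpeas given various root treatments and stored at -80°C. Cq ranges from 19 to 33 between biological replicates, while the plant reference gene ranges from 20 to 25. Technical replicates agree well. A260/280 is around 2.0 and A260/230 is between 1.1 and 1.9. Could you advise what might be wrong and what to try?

The likeliest cause is variable bacteroid RNA content, since nifH spans 14 cycles and your reference only five. Treatments or nodule age can lower nifH while nodules remain pink, and incomplete lysis adds scatter. Your low A260/230 values also suggest some inhibition.

First, run early and late samples neat and diluted tenfold. A shift well below 3.3 cycles indicates inhibition, so dilute or repurify. Include no-RT controls, because bacteroid DNA can give falsely early values, and DNase-treat if they fall within five cycles.

Next, assay a Mesorhizobium reference such as rpoB. If it tracks nifH, check RNA integrity, bead-beat the frozen tissue and normalise to it. If it stays steady, the variation is probably biological, so pool 15 to 20 nodules of similar age, harvested at the same hour and frozen immediately.

If any treatment is a cytokinin, pools low in both bacterial transcripts may include uninfected pseudonodules, which can also be pink in chickpea. Check toluidine blue sections for infected cells.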